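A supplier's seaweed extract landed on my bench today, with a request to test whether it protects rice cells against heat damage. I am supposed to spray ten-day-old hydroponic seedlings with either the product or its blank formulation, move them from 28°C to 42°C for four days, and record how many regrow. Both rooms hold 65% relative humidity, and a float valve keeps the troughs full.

Matching the rooms' relative humidity doesn't match their drying power. This move raises vapor pressure deficit from about 1.3 to 2.9 kPa, and shoots can dehydrate fatally above a full trough. Anything that merely closes stomata could pass this test.

The essential change is to have four groups: product and blank, each at 65% and near saturation. I expect more blank-treated survivors in humid air, because the water saved should outweigh the cooling lost. That expectation rests on limited evidence, so I'll check it with leaf and solution temperature probes and at least 36 hours of leaf relative water content sampling. I'll measure stomatal conductance as well.

First I'll try three and four days of heat, since total death or total survival would tell me nothing. Then I'll do three independent runs of about 50 plants per group, counting regrowth ten days later.

If the product's benefit fades in saturated air, I'll report that it probably works at least partly by conserving water. A benefit that persists would justify investigating cellular protection.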